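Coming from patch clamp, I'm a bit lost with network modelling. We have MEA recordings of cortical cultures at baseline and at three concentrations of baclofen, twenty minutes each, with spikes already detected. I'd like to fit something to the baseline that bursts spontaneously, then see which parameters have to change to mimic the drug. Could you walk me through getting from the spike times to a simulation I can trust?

I'd start with a population rate model with recurrent excitation, synaptic depression, slow adaptation and noise, fitted to each culture's burst statistics. Think of a burst as a network action potential: excitation provides the regenerative upstroke, while depression and adaptation act like inactivation and a slow potassium current.

First, keep electrodes firing above about 0.1 Hz at baseline and use that set at every dose. Discard the first five minutes or so after each addition, sum spikes in 10 ms bins and smooth over about 50 ms. Detect network bursts with one fixed rule, such as exceeding 20% of the typical baseline peak with a quarter of the electrodes participating, and check it against rasters. Measure burst rate, duration, size, interval variability and firing between bursts.

Next, simulate in Python with 1 ms steps. Reasonable starting time constants are 10 ms for activity, one second for recovery from depression and several seconds for adaptation. Raise excitation until bursts appear, generate spike counts from the rate, and use the same burst detector. Then fit four or five parameters with SciPy's differential evolution, scaling each statistic's error by its variability across the recording. Fix the random seed during fitting so the optimiser isn't chasing noise.

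Trust comes from free runs with fresh seeds matching five minutes of baseline you held back, including something you didn't fit, such as burst shape. Keep ten or more good fits, since different parameters can produce similar bursting.

For baclofen, let GABA-B physiology choose the candidates: lower release probability for presynaptic inhibition, and lower excitability for GIRK activation. Vary each alone, then both, fitting the low and high doses and predicting the middle one. Believe changes that hold across fits and cultures, and compare with vehicle if you have it. A fully silenced dose only gives you a bound, and if both mechanisms fit, paired-pulse ratios and holding currents can help separate them.

Move to a spiking network in Brian2 if you need explicit conductances, or a coupled GLM if electrode-level patterns matter most.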